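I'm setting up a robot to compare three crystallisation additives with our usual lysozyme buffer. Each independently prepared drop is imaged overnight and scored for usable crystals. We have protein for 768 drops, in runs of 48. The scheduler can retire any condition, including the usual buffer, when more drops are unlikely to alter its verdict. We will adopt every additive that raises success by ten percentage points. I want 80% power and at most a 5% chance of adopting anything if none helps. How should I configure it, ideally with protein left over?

Your most important setting is how many drops are scored before anything can be retired. Error rates calculated for equal allocation can be too optimistic, even if you use all 768 drops and the same final rule. The likely reason, though it is unproven, is that retirement locks in an additive's lucky start or the buffer's poor one.

Give each condition a Beta(1 + successes, 1 + failures) posterior. A verdict names the set of additives beating the buffer by your margin. Let P be the highest posterior probability that any verdict is correct. For each allowed set of continuing conditions, average the updated P over the next run's beta-binomial predicted outcomes and subtract the current P. Continue the set with the largest gain.

Then calibrate in this order:

1. Simulate all 768 drops in one stage, both with no additive helping and with a benefit you want to detect. You need adequate power and false positives comfortably below 5%. Otherwise, change the total or margin.
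2. Switch on retirement, keep the total fixed and give every condition the buffer's success rate. Lengthen the first stage from 48 drops to 96, 144 and onward until at most 5% of experiments adopt any additive.
3. Check power with that first stage. Save every run's gain and best verdict in both scenarios.
4. Now tune early stopping. The robot stops when the gain is at most C/Q, the cost of a run divided by the loss from a wrong verdict. Replay the saved experiments over a grid of values and take the largest meeting both targets.
5. Confirm the settings on 5,000 fresh simulations per scenario, which gives a standard error of about 0.3 percentage points near 5%.

Also simulate keeping all four conditions until the experiment stops. Retirement may save protein when one condition is far worse, but can use more otherwise.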